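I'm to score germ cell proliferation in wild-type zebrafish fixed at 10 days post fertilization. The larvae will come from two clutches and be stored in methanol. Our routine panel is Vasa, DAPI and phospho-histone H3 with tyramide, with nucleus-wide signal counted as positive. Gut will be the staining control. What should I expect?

A control from another tissue gives me pause. If cells must take up a tracer to be seen, one tissue can succeed while another falsely appears dormant. With EdU baths, multiplying germ cells of this age can be blank beside labeled soma, possibly for that reason. Labs differ on this, so I'd check it against cell counts if I were using EdU.

But this panel delivers nothing to living cells. The histone mark is already present at fixation, so there is no uptake to fail. I'll proceed normally, imaging at steps of 5 µm or less and counting each cell once. I expect a little over half of the germ cells to be positive, and will report that as a relative index.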